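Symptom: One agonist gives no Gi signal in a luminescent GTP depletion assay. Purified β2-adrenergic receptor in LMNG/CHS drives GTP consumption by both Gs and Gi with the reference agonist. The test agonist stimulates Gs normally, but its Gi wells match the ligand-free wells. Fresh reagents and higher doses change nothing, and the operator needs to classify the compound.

Possible cause: Detergent can suppress coupling for just one pairing of ligand and G protein, whatever the readout. Neither CHS nor working controls in the same micelles exclude this.

Action: Reconstitute that receptor batch in lipid, such as 12% DMPC:CHAPSO bicelles at 2.8:1. Rerun both agonists against both G proteins, comparing each with ligand-free bicelle wells.

Interpretation: Restored Gi turnover means the loss depended on the receptor's surroundings. Classify the agonist as Gs-selective only if Gi also stays silent in lipid and in cells.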